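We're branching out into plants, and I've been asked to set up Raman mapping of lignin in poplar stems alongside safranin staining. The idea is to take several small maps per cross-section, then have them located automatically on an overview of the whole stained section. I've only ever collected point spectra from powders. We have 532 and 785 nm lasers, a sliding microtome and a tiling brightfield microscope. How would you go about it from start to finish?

I'd map unstained sections first, then stain and scan the same ones, because safranin fluorescence swamps Raman spectra.

- Cut water-soaked stems at 15 to 20 µm and notch one side for orientation. Mount in water under a sealed No. 1.5 coverslip.
- Tile an unstained overview. At the Raman microscope, save a camera image and stage coordinates for each map, plus three widely spaced landmarks.
- Calibrate on silicon at 520.7 cm⁻¹. Start with 532 nm, an immersion objective, 10 mW, 0.1 to 0.5 seconds per point and 50 µm square maps in 0.5 µm steps. Repeat one spot to check for damage.
- Remove spikes, subtract baselines and integrate the lignin band near 1600 cm⁻¹.
- Stain in 0.1% aqueous safranin for about three minutes, rinse, remount the same side up and tile at 10x or 20x with 15% overlap.
- Register the overviews with SIFT in Fiji. Predict map positions from the landmarks, then refine by local template matching in OpenCV at equal pixel size. Unrestricted searches confuse similar cells.

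If intensities match poorly, cluster both images, label empty lumens and glass as background, and try restricted mutual information. It penalises walls landing on empty space, which plain mutual information can count as agreement. It may not carry over to wood, so check against your landmarks.

If fluorescence dominates, try ethanol extraction, then 785 nm with longer exposures. Include a distinctive vessel group in each camera image so you can verify placement, and watch for tension wood, whose gelatinous layer contains little lignin.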